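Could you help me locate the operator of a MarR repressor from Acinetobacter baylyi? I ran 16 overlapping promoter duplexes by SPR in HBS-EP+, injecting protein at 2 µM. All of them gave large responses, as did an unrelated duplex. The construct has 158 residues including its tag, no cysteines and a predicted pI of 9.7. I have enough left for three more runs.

The usual remedy is less protein and more salt, which can mislead when a repressor contains cysteine. Oxidation may then create disulfide-linked multimers that respond on every probe, so a repeat with 1 mM DTT would come first. Your whole construct lacks cysteine and cannot form disulfides, so proceed as usual. A basic protein at 2 µM is probably binding DNA electrostatically. Rescreen at 10, 100 and 1,000 nM, retaining the unrelated duplex. If background persists, raise the salt or add competitor DNA, then truncate the probes that stand out.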